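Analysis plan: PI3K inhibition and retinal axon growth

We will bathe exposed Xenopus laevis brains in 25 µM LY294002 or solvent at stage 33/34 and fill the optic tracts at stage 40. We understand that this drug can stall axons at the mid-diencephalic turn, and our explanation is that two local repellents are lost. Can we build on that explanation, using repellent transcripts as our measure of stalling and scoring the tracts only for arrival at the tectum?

Repellent loss is the likely cause, since the drug lowers both transcripts and knocking both down stalls axons, but transcripts cannot substitute for measuring the tract. Arrival scores can also miss the defect, because some axons get through while many stop, roughly halving the width beyond the turn.

On blinded lateral images of every well-filled brain, we will therefore divide the greatest width beyond the turn by the perpendicular width at the turn. We will compare this ratio with solvent controls alongside arrival scores, and report transcripts as supporting evidence about mechanism.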